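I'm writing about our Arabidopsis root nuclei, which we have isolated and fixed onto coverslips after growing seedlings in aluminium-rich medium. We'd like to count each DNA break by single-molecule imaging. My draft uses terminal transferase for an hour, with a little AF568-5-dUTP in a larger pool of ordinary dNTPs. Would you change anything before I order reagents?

Yes, order more dye nucleotide. Use it at 50 µM with only 10 µM total dNTPs, and allow 12 hours at 37 °C in a moist, lightproof container. Ordinary nucleotides probably win the race for the enzyme, so your draft risks building dye-free tails whose breaks you would never see. Treat this as a starting point, as the evidence is qualitative and may not transfer to plants. Try several durations and dNTP levels on one nuclear preparation, and choose where background-corrected counts plateau while controls lacking enzyme remain low.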